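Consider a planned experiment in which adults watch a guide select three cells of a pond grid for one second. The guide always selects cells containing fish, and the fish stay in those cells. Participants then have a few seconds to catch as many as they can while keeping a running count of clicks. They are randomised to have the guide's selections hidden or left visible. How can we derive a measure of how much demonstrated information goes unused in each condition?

Start from what a participant might aim to do. A selective chooser aims for the demonstrated hits, H. A blanket copier aims for H together with the demonstrated misses, F. When F contains something, the distinction matters: about one adult in seven habitually copies a hidden demonstration in full, and averaging makes the repeated failures look like general forgetting.

This guide always finds fish, so F is empty. Both kinds of participant aim for the same three cells, and there are no failures to repeat. Classifying people would add nothing, and average omissions are the right measure.

On each trial, let x be the number of the guide's cells left unselected. The unused fraction is x/3. Over T trials, a participant's omission rate is therefore r = Σx/(3T).

Average r within each group, and calculate D = mean hidden rate − mean visible rate. Since participants are independent, its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n its size. Report both means, and D with its confidence interval.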